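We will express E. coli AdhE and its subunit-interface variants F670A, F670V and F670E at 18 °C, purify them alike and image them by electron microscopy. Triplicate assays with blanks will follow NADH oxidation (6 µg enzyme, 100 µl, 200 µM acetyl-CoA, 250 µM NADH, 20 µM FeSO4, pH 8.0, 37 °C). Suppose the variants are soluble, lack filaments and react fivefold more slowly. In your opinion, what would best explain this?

AdhE reduces acetyl-CoA to acetaldehyde in one domain and acetaldehyde to ethanol in the other, using NADH at each step. Its helical filament holds these domains against partners from neighbouring subunits, so breaking an interface should affect both assembly and turnover.

Could the substitutions instead have misfolded the whole protein? That would require three different replacements at a subunit contact each to wreck a large, two-domain enzyme while leaving it soluble, purifiable like the wild type and similarly active in every case. Gross misfolding usually causes aggregation or poor recovery, and it should vary in severity between a hydrophobic valine and a charged glutamate. Expression at 18 °C also favours folding. Solubility alone does not prove a native fold, but the shared fivefold loss fits much better with removal of the same contact, leaving the residual activity of unassembled enzyme.

The rate comparison is sound, with equal protein, added iron, blanks and replicates. Because NADH oxidation reports both steps together, it does not say whether assembly mainly helps acetaldehyde pass between active sites or holds those sites in a productive shape. Losing the second step alone would only halve NADH use per acetyl-CoA, so a fivefold drop suggests that the first step slows too.

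The best explanation is that F670 makes a hydrophobic contact needed for filament assembly, and that AdhE needs this assembly to reduce acetyl-CoA efficiently.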